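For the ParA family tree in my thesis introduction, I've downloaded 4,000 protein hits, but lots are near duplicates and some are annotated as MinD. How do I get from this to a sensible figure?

Aim for about 60 to 100 representative proteins, and keep a few MinDs, since they are true relatives of ParA and help orient the tree.

First, collect 15 to 20 characterised references from UniProt, including P1 ParA, F SopA, TP228 ParF, Bacillus Soj, Caulobacter ParA and E. coli MinD. Filter your hits to roughly 190 to 450 residues, which removes most fragments and fusions while retaining both short and long ParAs. Cluster with CD-HIT at 70% identity, or MMseqs2 at 40 to 50% if too many remain. Add the references afterwards so that clustering doesn't discard them.

Make a quick tree with MAFFT and FastTree, then pick a few members of each major clade, plus the proteins your thesis concerns. Trust placement over annotation. A neighbouring parB supports ParA, whereas neighbouring minC and minE indicate a real MinD.

Realign your selection with MAFFT L-INS-i, trim with trimAl in gappyout mode, and run IQ-TREE with automatic model selection and 1,000 ultrafast bootstraps. In iTOL, colour the clades, label the references and mark support of 95 or above. Show it unrooted, and expect some poorly supported deep branches.

If the introduction only needs to name the subfamilies, a tree of 25 characterised proteins is quicker and often clearer. Whichever you choose, record the search date and thresholds now for the legend.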